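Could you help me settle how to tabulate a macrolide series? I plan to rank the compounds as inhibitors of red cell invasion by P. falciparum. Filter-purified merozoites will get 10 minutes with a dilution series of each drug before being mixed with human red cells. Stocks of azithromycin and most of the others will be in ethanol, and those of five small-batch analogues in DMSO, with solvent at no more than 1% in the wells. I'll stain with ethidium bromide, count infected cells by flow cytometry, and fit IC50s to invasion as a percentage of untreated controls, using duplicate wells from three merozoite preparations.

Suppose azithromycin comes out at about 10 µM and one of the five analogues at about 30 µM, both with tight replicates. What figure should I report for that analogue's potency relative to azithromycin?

Dividing your IC50s gives one third, but that comparison changes both the compound and its solvent. At 1%, ethanol is roughly 170 mM and DMSO roughly 140 mM, and your merozoites meet them without a red cell's protection during a brief period of viability. Normalising to untreated wells credits any solvent inhibition to the drug, particularly if solvent concentration rises along the dilution series.

Solvent-only controls would correct that part, but they would miss an effect of the vehicle on the drug's action. Macrolides are lipophilic weak bases, and how they disperse from the stock and enter membranes can matter during a 10-minute exposure. Ethanol could also sensitise merozoites at a concentration that barely inhibits alone. A threefold shift would erase your whole difference, and a larger one would reverse it. That is plausible in this assay, although its size can't be calculated beforehand. Tight replicates don't help, because each repeats the same pairing of compound and solvent.

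I wouldn't report a relative potency from these two numbers, since the analogue could be as potent as azithromycin or more so. For now, tabulate about 30 µM (DMSO) and about 10 µM (ethanol), and rank only within each solvent. Then run azithromycin from a DMSO stock beside the five analogues, using the same merozoite preparations, a constant final DMSO concentration and matched vehicle controls. Report that azithromycin IC50 divided by the analogue's IC50. The figure will be one third only if azithromycin stays near 10 µM and the analogue near 30 µM.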